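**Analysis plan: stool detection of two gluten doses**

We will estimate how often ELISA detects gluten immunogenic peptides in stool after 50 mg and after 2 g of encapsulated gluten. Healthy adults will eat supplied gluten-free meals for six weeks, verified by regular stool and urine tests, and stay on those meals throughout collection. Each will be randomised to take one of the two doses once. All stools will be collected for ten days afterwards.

**Attribution.** Stool peptides can reappear about a week after 2 g, even following several negative days, at levels seen after a fresh small dose. Where one person takes successive doses, this makes a later dose indeterminate if its only positives lie within an earlier dose's excretion window. Our participants each take a single dose after a long, verified gluten-free period, and their diet remains controlled. No earlier dose competes for a positive, so no carryover category is needed.

**Measurement.** Each stool will be homogenised and tested in two aliquots against the assay's stated threshold. Its collection time will be expressed in hours since dosing.

**Interrupted series.** A positive that follows negative stools will be credited to the participant's assigned dose like any other. We will tabulate the times of first and last positives without ending follow-up at the first negative.

**Primary outcome.** Anyone with at least one positive stool after dosing will count as detected. For each arm, we will divide that count by the number dosed and report one detection rate with its exact binomial 95% confidence interval.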